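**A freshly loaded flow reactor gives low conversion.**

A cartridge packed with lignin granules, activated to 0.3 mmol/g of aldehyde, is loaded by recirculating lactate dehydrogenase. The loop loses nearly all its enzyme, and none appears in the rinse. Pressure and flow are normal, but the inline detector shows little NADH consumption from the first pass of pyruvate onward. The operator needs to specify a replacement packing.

A quick diagnosis would record successful loading, blame excessive covalent attachment, and specify even less aldehyde. That could lower conversion further. The bed retains inactive protein as well as active protein, and exposed hydrophobic lignin is probably more damaging than the linkages.

**Check:** Reduce spare granules with sodium borohydride, rinse them, and pack a small control bed. If enzyme is still strongly retained, the packing adsorbs it without covalent coupling.

**Remedy:** Specify about 1.5 mmol/g of aldehyde. Load old and new packings with 5 mg protein per gram for equal times, then wash. Compare rates per gram at the same flow, keeping conversion low enough that substrate does not run short. This confirmation matters because the density advice rests on little evidence.

**If the fault persists:** Soak activated granules overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, and rinse. Recirculate enzyme for one hour in 10 mM phosphate at pH 8. Monitor for leaching, as the enzyme is now held ionically. Some enzymes will need a different packing material altogether.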